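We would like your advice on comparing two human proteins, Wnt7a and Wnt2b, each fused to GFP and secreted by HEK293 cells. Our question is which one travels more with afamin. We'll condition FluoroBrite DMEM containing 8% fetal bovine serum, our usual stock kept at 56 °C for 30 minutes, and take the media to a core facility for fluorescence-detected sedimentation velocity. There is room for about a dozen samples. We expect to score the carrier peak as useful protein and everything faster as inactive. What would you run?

Your serum is heated, and it is also your source of the carrier you want to study. Heating can leave too little functional afamin for a lipidated Wnt, shrinking the complex and leaving mostly large assemblies. Nobody has established this for your two proteins or that heating time, so test it within the experiment. With heated serum alone, you could not tell whether a small carrier peak reflected the Wnt or the medium.

1. Take one untreated serum lot and heat half by your usual method. Condition medium in parallel from both producer lines and from nonexpressing cells in each half. That makes six samples.
2. Prepare an afamin-immunodepleted portion of each of the four Wnt media, bringing the total to ten. A Wnt peak that disappears on depletion identifies the complex.
3. Run the cleared media at 20 °C and 42,000 rpm. Do not concentrate them or add detergent.
4. Fit c(s), then calculate s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η and ρ are the measured viscosity and density, v̄ is partial specific volume, and w refers to water at 20 °C.
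5. Exclude the background seen in the nonexpressing controls, watching for a peak near 4.2 S that can pass for monomer. Express the complex and the faster material as fractions of total Wnt signal.

Please also change your scoring. Large Wnt assemblies can be abundant even in unheated serum, and they can signal. Describe them by size, and leave any claim about activity to a reporter assay on separated fractions.

If each protein's complex fraction holds up with heating, keep your usual stock. If either falls, move to unheated serum first, with titrated purified human afamin in the culture as the alternative, and rank the two proteins using the unheated samples.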